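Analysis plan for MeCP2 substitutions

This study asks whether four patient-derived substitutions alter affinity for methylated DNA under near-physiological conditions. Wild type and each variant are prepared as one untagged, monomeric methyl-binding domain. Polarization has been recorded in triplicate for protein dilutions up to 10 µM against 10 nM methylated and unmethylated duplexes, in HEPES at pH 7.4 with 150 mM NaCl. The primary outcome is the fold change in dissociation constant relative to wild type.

The conventional first choice is to fit the curves as collected, and we will do so. Higher salt would need considering for a tandem construct such as GST with three MBD1 domains. That protein loses its methylation preference at 150 mM NaCl, apparently because linked domains reinforce nonspecific electrostatic binding. Each protein here contains one domain, so that cause is absent and no high-salt repeat is planned.

We will convert polarization to anisotropy and fit A = Afree + (Abound − Afree) × P/(Kd + P), where P is protein concentration. A quadratic binding model will replace this equation when Kd approaches the probe concentration. Curves that remain far from a plateau will yield lower limits only.

For each substitution, we will report Kd(variant)/Kd(wild type), with confidence intervals calculated on the log scale. Selectivity will be reported separately as Kd(unmethylated)/Kd(methylated).

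Because laboratories have not found uniform salt behavior among methyl-binding proteins, we will verify that wild type favors the methylated duplex before interpreting the variants.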